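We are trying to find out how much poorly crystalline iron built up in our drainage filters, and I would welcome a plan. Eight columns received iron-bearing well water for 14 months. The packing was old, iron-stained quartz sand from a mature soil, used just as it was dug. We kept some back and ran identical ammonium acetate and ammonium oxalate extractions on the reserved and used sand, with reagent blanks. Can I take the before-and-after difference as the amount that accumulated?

Yes, you can. A starting sample becomes a poor reference when rock has just been crushed, because fresh fractures and fines probably inflate its yield and then disappear as water passes through. Your packing went in as dug from a mature soil. Quartz contributes almost nothing to either extract, and the background comes from old coatings, so there is no crushing effect to wear off.

Mix each column's sand thoroughly before subsampling, or work by depth section and add the sections, because iron tends to collect near the inlet. Find the moles of iron from (extract concentration − blank concentration) × extract volume × dry mass of packing / dry mass extracted. Do the same for the reserved sand, scaled to the same packing mass, and deduct it.

Report the oxalate difference as net accumulation of poorly crystalline iron, as conventionally defined by that reagent, and list the acetate difference separately. Give the mean and its uncertainty across the eight columns, including the variation among subsamples of reserved sand.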